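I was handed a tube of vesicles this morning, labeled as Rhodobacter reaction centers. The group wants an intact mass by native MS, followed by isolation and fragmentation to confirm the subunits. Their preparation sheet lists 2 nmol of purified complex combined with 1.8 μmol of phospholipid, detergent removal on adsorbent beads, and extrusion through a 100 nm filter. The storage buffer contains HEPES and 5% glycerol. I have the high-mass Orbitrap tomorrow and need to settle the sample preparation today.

The amounts on that sheet work out to 900 lipids per complex, since 1,800 nmol divided by 2 nmol is 900. That is a lot of lipid to strip away in the source, and it tells me how strong an additive I need.

Would there be any reason to keep their glycerol? There would if they had simply broken the bacterial membranes into vesicles. I would then expect a few dozen lipids per protein and a tendency to aggregate, and I would start with 5% glycerol to get modest supercharging and a lasting spray. But they purified the complex and spread it through a large excess of lipid, so that crowding is absent. The standard liposome preparation fits.

I will exchange into ammonium acetate, removing both HEPES and glycerol, and add 0.1% 3-nitrobenzyl alcohol. Using matched emitters, I will bring up the source activation until the complex resolves, then isolate and fragment it. I will also eject subunits separately and check that the product masses and charges sum to the precursor's, with the cofactors accounted for.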